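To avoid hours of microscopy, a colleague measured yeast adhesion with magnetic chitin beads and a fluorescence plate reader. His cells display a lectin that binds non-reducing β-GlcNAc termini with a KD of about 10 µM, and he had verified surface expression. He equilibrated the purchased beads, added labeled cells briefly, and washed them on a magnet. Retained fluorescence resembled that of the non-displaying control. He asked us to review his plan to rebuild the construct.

Most people would first try a stronger promoter, but extra lectin cannot provide avidity if reachable chitin ends are too sparse. A magnet and plate reader do not change that requirement.

Before recloning, he should create ends by partially digesting the beads with mixed endo- and exochitinases. He should try several durations, confirm that the beads remain intact and magnetic, and rinse away competing sugars. Both strains should then be read on treated and untreated beads. This format is unvalidated, so he should look for a gain that requires both digestion and display.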